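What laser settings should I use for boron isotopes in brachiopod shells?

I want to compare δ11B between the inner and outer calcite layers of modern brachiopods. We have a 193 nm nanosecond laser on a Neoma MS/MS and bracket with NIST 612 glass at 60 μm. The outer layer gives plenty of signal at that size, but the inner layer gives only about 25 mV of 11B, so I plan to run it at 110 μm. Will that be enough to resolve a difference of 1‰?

On this setup, carbonate δ11B tends to read high when the sample beam is wider than the bracketing glass beam. Older instruments and plasma-loading models suggest a fall, so the direction is easy to get wrong. Your plan could lift only the inner layer, creating or hiding a difference.

Choose one diameter that gives about 40 mV of 11B on 10^11 Ω amplifiers in the inner layer, which typically brings precision below 1‰. Scaling your signal by area suggests 80 μm. Use that for both layers and the glass, keeping diameters within 10 μm and sharing fluence, repetition rate and ablation mode. Do not narrow the beam if the shell ablates faster, because equal diameters work better here than equal ablated masses.

Confirm that secondary carbonates resembling your shells in texture and B/Ca return their accepted values within combined uncertainty, and replicate each layer.

Evidence for the rise is limited to a few materials on one instrument. You can check yours by holding the glass beam fixed and measuring a homogeneous carbonate in triplicate at smaller, equal and larger diameters.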